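How far can I trust something built to be quiet? I've been reading that T7-family promoters in E. coli keep expressing even under saturating repressor, possibly because polymerase slips in after DNA replication. Stronger promoters leak more, so assuming one background for all of them overstates repression.

Yeast's shortened GALL promoter is another surprise. Its induced output is weak, yet in raffinose, before induction, it leaks more than full-length GAL1, probably because the truncation damages repression too. In both cases, the off state is taken on trust.

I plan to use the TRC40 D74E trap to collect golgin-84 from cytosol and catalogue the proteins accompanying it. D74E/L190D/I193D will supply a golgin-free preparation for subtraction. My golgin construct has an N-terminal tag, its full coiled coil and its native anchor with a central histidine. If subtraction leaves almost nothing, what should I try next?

My blank depends on a modification working as advertised. If the modified part still functions, real signal enters the blank and gets subtracted. The aspartate groove is my supposedly silent promoter, and I could lose the golgin's companions and decide that it has none. But a fitted leak correction wouldn't rescue me, since this blank can contain as much golgin as the sample, or more.

L190D/I193D shifts which clients TRC40 holds. It loses ordinary ones while keeping golgins with a central transmembrane histidine, perhaps through electrostatics. So I'll try D74E/L190K/I193K, whose opposite charge reduces golgin-84 binding. I'll prepare all three baits and an empty-vector control from ultracentrifuged, detergent-free cytosol, then blot for golgin-84 relative to bait. Only after confirming the drop with lysines will I use that preparation for comparison.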